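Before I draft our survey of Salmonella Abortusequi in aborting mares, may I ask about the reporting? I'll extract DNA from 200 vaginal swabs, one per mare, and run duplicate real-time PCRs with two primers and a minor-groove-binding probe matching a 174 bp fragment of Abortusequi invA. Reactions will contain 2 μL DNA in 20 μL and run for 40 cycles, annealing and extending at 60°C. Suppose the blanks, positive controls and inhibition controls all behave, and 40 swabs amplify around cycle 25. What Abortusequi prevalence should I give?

Forty out of 200 is 20%, but I need to work out what those forty swabs contain. The swab material, mucus and extraction reagents could inhibit amplification, yet the inhibition controls behave. Handling could introduce contamination, but clean blanks and signals around cycle 25 make stray traces an unlikely explanation. I would take the amplification as real.

That leaves the primers and probe. They match Abortusequi, but what else do they bind? The invA gene encodes part of the invasion machinery shared across Salmonella, and it is so well conserved that it is a standard target for detecting the whole genus. Unrelated equine pathogens are unlikely to match all three oligonucleotides, whereas Typhimurium, Enteritidis and other serovars very probably will. A minor-groove-binding probe can distinguish a single base, but only if it was placed over a difference unique to Abortusequi, and nothing here establishes that. Annealing at 60°C cannot separate identical sequences, and none of the listed controls tests another serovar.

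How much could this matter? Abortusequi may well account for most positives in an outbreak of equine abortion. However, other serovars also infect horses and can cause abortion, and faecal shedding can contaminate a vaginal swab. Every such mare would be counted as Abortusequi, and a cycle threshold of 25 says nothing about which serovar is present. I can't estimate that share from these data.

I would report that Salmonella invA DNA was detected in 40 of 200 aborting mares, or 20%, with a 95% confidence interval of roughly 15 to 26%. I would not give an Abortusequi prevalence yet, since it could be anywhere from none to all of those positives. To obtain one, I would culture and serotype the forty samples, or test their extracts with a validated serovar-specific assay, and divide the confirmed number by 200.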